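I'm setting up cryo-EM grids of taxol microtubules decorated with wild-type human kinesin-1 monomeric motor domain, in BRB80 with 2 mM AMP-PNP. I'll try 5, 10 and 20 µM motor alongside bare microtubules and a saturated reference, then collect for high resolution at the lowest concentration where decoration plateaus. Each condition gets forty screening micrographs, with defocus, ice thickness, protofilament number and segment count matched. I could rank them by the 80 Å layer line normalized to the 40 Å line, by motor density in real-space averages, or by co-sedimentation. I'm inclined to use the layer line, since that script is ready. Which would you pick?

One kinesin motor binds per tubulin dimer, adding mass every 80 Å. Bare microtubules give little signal at that spacing because alpha and beta tubulin look so alike, so the layer line should grow with occupancy. What else could change it between these grids?

Defocus would alter the relative transfer of the 80 and 40 Å signals, ice thickness would alter contrast, protofilament number would change the diffraction pattern, and segment count would change the noise. All four are matched. Free motor does rise across the series, but 20 µM of a roughly 40 kDa domain is only about 0.8 mg/mL. Being unordered, it adds diffuse background without producing a layer line.

Is the denominator really constant? Not quite, since bound motor contributes at 40 Å as well, and intensity is not linear in occupancy anyway. That would matter if the ratio were being converted to a percentage of sites filled. Here it only needs to show where decoration levels off, and the bare and saturated samples mark both ends using the same measurement. The saturated reference also distinguishes full decoration from a series that stalls below it.

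Could the motor bind differently as concentration rises? A monomer has no partner head to change the binding pattern, and 2 mM AMP-PNP holds it in the same strongly bound state throughout. Patchy decoration would still lower the signal averaged over forty micrographs relative to the reference.

Would either alternative improve the choice? Real-space averages draw on the same images, take more processing, and can blur motor density through errors in register or seam assignment. Co-sedimentation measures binding in a tube, before blotting and exposure to the air–water interface, so it is further from the specimen you will actually image.

I would use the layer-line script, and collect at the lowest concentration whose ratio plateaus at the level of the saturated reference.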